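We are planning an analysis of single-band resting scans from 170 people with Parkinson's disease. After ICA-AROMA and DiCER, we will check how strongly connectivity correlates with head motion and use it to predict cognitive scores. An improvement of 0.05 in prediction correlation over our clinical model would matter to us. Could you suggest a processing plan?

Start by running the whole pipeline from ICA-AROMA onward three times, with different random starts and identical preprocessing and exclusions. In healthy people's short, single-band 3T resting scans, non-aggressive ICA-AROMA yields different components on each run, which changes cohort motion metrics and prediction accuracy. DiCER widens the spread. Stability in a clinical cohort like yours is unknown until measured, so one run cannot establish your 0.05 gain.

Check that the decompositions differ, as they should with different starts. Give each its own nuisance regression, DiCER, filtering, connectivity estimation and prediction. For each, correlate every edge with mean framewise displacement across patients, then summarise the mean and distance dependence.

Also run DiCER twice on one saved ICA-AROMA output. Matching results point to ICA as the source, while differing results mean DiCER needs repeating even without ICA.

Stop at three runs only if the spread is far below 0.05 for accuracy and similarly negligible for your motion metrics. Otherwise, complete about ten, and report every outcome's mean, minimum and maximum.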